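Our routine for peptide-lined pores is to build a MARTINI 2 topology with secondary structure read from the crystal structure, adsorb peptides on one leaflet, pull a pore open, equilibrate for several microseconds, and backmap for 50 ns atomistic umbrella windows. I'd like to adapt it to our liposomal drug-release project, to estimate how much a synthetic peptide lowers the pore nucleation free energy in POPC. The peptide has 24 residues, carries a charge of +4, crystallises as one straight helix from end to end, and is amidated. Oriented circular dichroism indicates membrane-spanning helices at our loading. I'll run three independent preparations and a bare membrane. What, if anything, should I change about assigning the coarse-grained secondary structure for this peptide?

The thing about MARTINI 2 is that whatever secondary structure we assign stays put, and 50 ns atomistic windows won't reliably undo a wrong fold. So the question is whether a continuous helix is a fair description of this peptide in a pore.

Could the helix just be a product of crystal packing? That would worry me if the crystal were all we had, but your oriented CD shows helices spanning the membrane at the relevant loading. The peptide might be disordered in water, but you start with it bound, and you're comparing pore formation with and without bound peptide, so folding from solution doesn't enter.

Would it have to bend to fit? Twenty-four residues at 1.5 Å each gives about 36 Å, against roughly 28 Å of hydrocarbon and 38 Å between the phosphate planes in POPC. A straight helix fits with little or modest tilt. Oriented CD can't exclude a local kink, but the crystal shows none, and nothing you've described tells us where one would go. Putting in a hinge would mean inventing flexibility that could itself shift the free energy, though results on that effect differ between labs.

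What about frayed ends? A residue or two might loosen, but that's fast, local motion which the atomistic stage has a reasonable chance of relaxing, and amidation tends to stabilise the helix's C-terminal end anyway. Slow rearrangement of peptides around the pore is a separate matter, which your microseconds of equilibration and three preparations are there to probe.

The amide does matter when building the topology, since a default charged C-terminus would add a negative charge that your peptide doesn't have.

So I'd keep the assignment as it is, helical throughout as read from the crystal, and run the routine as planned. Just confirm that the C-terminus is neutral and the net charge is +4 at both resolutions.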